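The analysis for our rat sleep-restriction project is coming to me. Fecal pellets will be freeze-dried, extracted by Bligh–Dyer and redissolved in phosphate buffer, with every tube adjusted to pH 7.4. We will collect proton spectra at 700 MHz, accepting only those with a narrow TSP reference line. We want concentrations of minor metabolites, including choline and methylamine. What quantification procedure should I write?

Most people would first fear peaks wandering with pH, but adjusting every tube covers that.

What holds my attention is that faint targets will be measured in incompletely purified material. Such material can produce signal of its own, differently in each specimen, and the instrument has no way to label its source. I remember that injured cochlear tissue can brighten during calcium imaging even without indicator, probably through cell shrinkage, and so exaggerate the real response.

My version of that tissue is whatever accompanies the metabolites into the aqueous layer, probably including macromolecules. Each integral would gain the mean background height times the window width. Small peaks would be overestimated most, and if sleep loss changes the residue, I could announce a choline change that doesn't exist.

The linewidth rule won't protect me, because Bligh–Dyer fecal extracts can combine sharp lines with broad, sample-dependent background at 1–5 ppm. The procedure must remove it first. I'll request matched aliquots from both groups, spun through ten-times-rinsed 3 kDa filters at 14,000 × g for 30 minutes at 4 °C. Against those baselines I'll tune a local-minimum subtraction, beginning with a 175 Hz search width, and use the best width throughout. Once overlaid baselines no longer spread apart, I'll integrate, leaving out the water region.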